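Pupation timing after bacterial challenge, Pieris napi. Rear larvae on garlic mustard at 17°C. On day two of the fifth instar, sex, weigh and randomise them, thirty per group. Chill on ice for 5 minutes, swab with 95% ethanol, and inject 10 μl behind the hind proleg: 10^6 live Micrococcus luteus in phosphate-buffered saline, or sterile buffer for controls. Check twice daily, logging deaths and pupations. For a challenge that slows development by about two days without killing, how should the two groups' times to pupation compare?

The quantity being measured begins as a developmental delay in each larva and ends as an interval between injection and a logged pupation. The first place it could be lost is delivery. Ten microlitres is an appreciable volume for a larva of roughly 100 mg, and some inoculum may escape with haemolymph. Chilling limits movement and bleeding, however, and ethanol on the cuticle evaporates without reaching the injected bacteria. Cold, wounding and buffer load are shared by the controls. The bacteria may then be cleared quickly, but the stated two-day slowing already describes the net effect of the dose retained.

Next, the delay has to appear before pupation. Larvae already committed to metamorphosis might have little scope to respond, but on day two at 17°C several days of feeding and the prepupal stage remain. Cool rearing could also induce diapause if days are short. In Pieris napi, that arrest comes after pupation, so those animals still reach the endpoint. Diapause-bound larvae do develop somewhat more slowly, but the pathway is largely set by earlier conditions, and randomisation distributes it between groups. Hiding two days would require a large imbalance, which is unlikely under a common photoperiod.

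Finally, the event has to enter the record. Deaths could remove the slowest larvae, but this challenge is nonlethal, and occasional injection losses should affect both groups alike. Twice-daily checks record each pupation about six hours late on average, an offset that cancels in the comparison and is small beside 48 hours.

The challenged larvae should therefore pupate about two days later than the buffer controls, or about four checks later, with some overlap between individuals. With a rough spread of one to one and a half days within groups, thirty larvae each should resolve that shift clearly.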